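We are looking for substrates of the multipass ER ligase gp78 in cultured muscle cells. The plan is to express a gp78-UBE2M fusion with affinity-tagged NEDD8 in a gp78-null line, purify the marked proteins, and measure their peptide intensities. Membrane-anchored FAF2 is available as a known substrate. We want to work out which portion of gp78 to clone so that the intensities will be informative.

A protein gives specific signal in these data only if NEDD8 has been transferred to it. As a rough bookkeeping model:

signal ≈ background + (fusion amount × fraction bound to that protein × transfer rate × label lifetime × recovery).

An expression blot measures the first factor. Preserving the membrane region aims to protect the second. Neither establishes the third, which requires UBE2M to be charged by its E1 and then reach the substrate. Because the factors multiply, negligible transfer leaves only background, however native the bait. Conversely, a soluble fragment with adequate binding and transfer can mark a membrane-anchored target.

Since a domain map cannot predict the product, we must vary the construct and measure it. Fuse UBE2M to the ubiquitin-binding CUE domain, to CUE through G2BR, and to RING-deleted gp78. Against unfused gp78, blot for expression, overall NEDD8 conjugation and FAF2 modification. Screen only constructs that increase both activity readouts, then validate hits with intact gp78.

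Expect the short fusions to qualify, but check, because the evidence is qualitative and the factor limiting the long fusion is unknown.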